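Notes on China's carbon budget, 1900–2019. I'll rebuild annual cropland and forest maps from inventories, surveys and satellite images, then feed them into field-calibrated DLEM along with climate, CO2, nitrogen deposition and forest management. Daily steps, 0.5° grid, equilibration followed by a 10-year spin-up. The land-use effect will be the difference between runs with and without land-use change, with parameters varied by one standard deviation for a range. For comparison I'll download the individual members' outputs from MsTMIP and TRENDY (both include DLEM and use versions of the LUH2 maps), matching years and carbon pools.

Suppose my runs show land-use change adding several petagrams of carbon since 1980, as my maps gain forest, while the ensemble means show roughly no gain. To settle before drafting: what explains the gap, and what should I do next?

A carbon atom fixed in a simulated Chinese grid cell has a fate set largely by the map. On cropland, it is harvested or respired within months to years. In a young forest, it may enter wood and still be there in 2019. Tens of millions of additional forest hectares, accumulating roughly one to two tonnes of carbon per hectare annually for a few decades, yield petagrams. Maps that miss the expansion would miss that storage.

The competing explanation is that DLEM holds the atom unusually long, or captures unusually many, whichever map it receives. Model differences can be large, and varying parameters does not test model structure. However, DLEM's own ensemble runs are among the planned downloads. If the model were responsible, those runs should also show a large gain. If they sit near zero with the others, that explanation largely fails. A generous growth rate also cannot create much regrowth where the map supplies little new forest.

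Initial conditions are a smaller concern, since the short spin-up follows equilibration, eighty years pass before 1980, and shared drift mostly cancels between paired runs.

The likeliest explanation is therefore the land-use maps, specifically forest expansion that the ensemble inputs underrepresent. The next step is to extract the DLEM members, compare their land-use effects over shared years, and plot both forest-area histories. Because versions, management and forcing can differ, one run of the present DLEM setup with LUH2 would then quantify the maps' share of the gap.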